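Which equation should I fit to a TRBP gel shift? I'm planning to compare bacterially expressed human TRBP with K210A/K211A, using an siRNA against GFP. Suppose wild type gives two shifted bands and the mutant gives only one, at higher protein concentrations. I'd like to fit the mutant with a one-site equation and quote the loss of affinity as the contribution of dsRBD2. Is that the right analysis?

You can extract an apparent Kd, but you need the size of the complex before you can interpret it. With this mutant, weaker binding comes with a bigger complex. Its single band holds multiple TRBP molecules, and the number climbs with protein concentration. A good one-site fit won't reveal that.

Start with the gel. Hold labeled siRNA at 0.5 nM and take both proteins up to 1,300 nM, keeping them on the same native gel. At the top of the range, expect the mutant band above the wild-type band, which itself seems to contain two proteins per duplex. Two alanine substitutions barely alter the protein's own mass.

Next comes the essential part, a concentration series on Superdex 200. In 150 mM NaCl, combine 300 nM siRNA with 330, 650 and 1,300 nM of each protein, giving six runs. Overlay the traces. The wild-type peak stays in place from 650 to 1,300 nM, and a mutant peak moving toward earlier elution signals growth that a single injection would miss. Bear in mind that the extra RNA may favor species different from those in your lanes.

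Add a run of duplex alone to identify free RNA, and runs of protein alone to see whether assembly requires it. Unoccupied domains may associate, or the substitutions may simply promote aggregation, but neither explanation is proven. If the mutant is already oversized without RNA, I'd first repurify it or try a different substitution. If you really want dsRBD2's own affinity, the first alternative is that domain by itself, confirmed to be monomeric.

Finally, choose the analysis from the traces. Reserve ΔΔG = RT ln[Kd(mutant)/Kd(wild type)] for binding steps with equal stoichiometry. For a complex that exceeds wild type or keeps growing, publish its apparent Kd and size, and drop the claim about dsRBD2's contribution.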